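What else did your mutation break? Swapping domains in the fly receptor Robo3, in an unsuccessful bid to stop its cleavage, detaches a partner that raises its surface levels. Weak signalling could then be blamed on a loss of cleavage.

Likewise, mutations that stop HIV integrase from binding RNA also stop it from binding the host protein INI1, so RNA gets the credit for both. Each alteration reaches a job that nobody was watching.

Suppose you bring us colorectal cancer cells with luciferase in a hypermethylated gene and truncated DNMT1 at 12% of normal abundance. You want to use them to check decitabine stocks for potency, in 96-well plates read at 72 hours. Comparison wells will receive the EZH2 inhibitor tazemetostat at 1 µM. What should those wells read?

Your line also carries an altered protein chosen for one of its activities, and activities housed together often fail together. Besides methylating DNA, DNMT1 recruits histone-modifying repressors. The scarce, shortened form probably recruits them poorly, so wells that you expect to stay dark will glow, and could suggest decitabine contamination.

Retained methylation doesn't mean intact silencing in this line. EZH2, EED or class I HDAC inhibitors alone can raise the signal roughly tenfold or more without demethylation. Expect tazemetostat to induce clearly, though less than good decitabine. Please include parental cells, which respond much more weakly, and divide each line's readings by its own vehicle signal. Bisulfite-sequence the promoter before reporting any signal as demethylating activity.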